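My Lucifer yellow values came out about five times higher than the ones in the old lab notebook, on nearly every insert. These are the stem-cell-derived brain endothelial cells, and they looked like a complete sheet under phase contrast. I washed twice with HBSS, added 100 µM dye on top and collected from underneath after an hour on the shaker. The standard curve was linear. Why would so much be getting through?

My best bet is that the monolayers really are leakier, because stem-cell-derived endothelium can form a complete sheet without good tight junctions, and phase contrast won't show the difference. With nearly every insert affected, I'd consider these shared causes, in order:

1. The batch had a weak barrier, or you assayed before or after its peak. Human iPSC-derived cells often peak briefly about two days after seeding, whereas mouse ES-derived cells can need about a week of daily feeding and still leak on day 2 or 3. Timing depends on the line, so follow TEER daily and assay at the plateau, matching the notebook's passage range, seeding density, coating and supplements, especially retinoic acid.

2. The assay opened the junctions. Check the HBSS bottle today, since the version without calcium and magnesium can do this within minutes. Use HBSS with both, plus 10 mM HEPES at pH 7.4 and 37 °C. Wash by gentle pipetting without letting the cells dry, rest them for 20 minutes and shake at only 50 to 100 rpm.

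3. The numbers aren't comparable. A linear curve won't reveal differences in insert area, receiver volume or dilution factor. Recalculate both datasets as Papp, which is receiver concentration times receiver volume, divided by area, time in seconds and starting donor concentration. Using cm³ and cm² gives cm/s. Around 1 × 10⁻⁶ cm/s or below suggests a tight barrier, although mouse-derived cultures can run higher.

The quickest test is to measure TEER on a few spare inserts in medium, after washing and after the hour on the shaker, using a blank in the matching solution. Low resistance from the start points to the cells, while a sharp fall identifies the damaging step. If it stays high, check the calculation and make fresh standards from your actual dosing solution. Include a coated, cell-free insert with dye too, which should be many times more permeable than your monolayers.

If the cells are leaky from the outset and TEER has stopped rising, stain for claudin-5 and ZO-1. Patchy or broken borders would send me back to an earlier-passage vial for a fresh differentiation.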